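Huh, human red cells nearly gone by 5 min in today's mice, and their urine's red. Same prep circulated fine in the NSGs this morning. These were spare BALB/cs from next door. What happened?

That's almost certainly complement-mediated intravascular haemolysis, with free haemoglobin turning the urine red. BALB/cs have natural antibodies that recognise human red cells and an intact complement pathway, so they can lyse them within minutes. NSGs lack antibodies, and their NOD background lacks C5, so they can't assemble the lytic complex. This morning's result argues against a bad prep.

Stop injecting the BALB/cs, keep them warm and call the vet now, because acute haemolysis can cause shock and kidney injury. Lethargy, laboured breathing or little urine may mean they need euthanasia. Ask next door whether they've had human cells before, which would intensify the reaction, and check that your protocol covers them.

The one alternative worth checking is that the prep deteriorated since the morning. Spin some of the leftover cells. A clear supernatant points to lysis in the mouse, while a red one means you should make a fresh prep and check the diluent and storage temperature.

For the next run, go back to NSGs, or use NOD-scids, which also lack C5 and have little or no antibody. If you need an immunocompetent host, labelled mouse red cells are the practical choice. Cobra venom factor can blunt the lysis of human cells, but macrophages will still clear them quickly. Keep today's BALB/c results separate from your NSG data.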